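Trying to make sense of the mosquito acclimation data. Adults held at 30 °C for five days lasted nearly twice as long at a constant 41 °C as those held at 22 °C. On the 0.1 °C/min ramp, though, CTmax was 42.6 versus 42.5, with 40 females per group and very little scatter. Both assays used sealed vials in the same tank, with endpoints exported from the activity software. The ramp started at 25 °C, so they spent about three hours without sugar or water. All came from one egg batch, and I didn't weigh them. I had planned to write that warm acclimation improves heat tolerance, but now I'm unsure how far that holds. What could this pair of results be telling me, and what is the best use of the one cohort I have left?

Acclimation is probably real, but such tight scatter makes me suspect the ramp scoring. Bubbles or flicker after coma can register as movement, giving both groups the same inflated CTmax. Alternatively, the slow ramp lets the 22 °C group harden and catch up. Three hours of dehydration and starvation could also erase the difference. For now, claim only longer tolerance at 41 °C.

1. First check about ten videos per group in each assay, since missed twitches can make static endpoints early even when ramp endpoints run late. Rule out truncated recordings too. If ramp endpoints are late, reset the noise threshold using dead mosquitoes filmed through a whole ramp, and rescore.
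2. Split the last cohort between both acclimation temperatures, then test each at constant 41 °C, at 0.1 °C/min and at 0.5 °C/min, aiming for 20 weighed females per combination. With verified endpoints, a gap only on the faster ramp implicates duration.
3. If numbers allow, add slow-ramp vials with damp cotton. A restored gap points to dehydration, while continued convergence favours hardening.

Doubled knockdown time may mean only about 1 °C in CTmax.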